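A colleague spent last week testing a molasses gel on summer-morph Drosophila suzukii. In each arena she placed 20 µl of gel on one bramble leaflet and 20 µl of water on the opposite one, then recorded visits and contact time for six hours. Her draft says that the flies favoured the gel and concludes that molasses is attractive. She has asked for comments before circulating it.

This conclusion credits molasses with a response that a foodless gel might also produce. These flies can visit plain agar several times as often as water and spend far longer on it, so water sets too low a baseline. Trimming the recordings to the time before the water dried is unlikely to be enough.

She should run molasses gel directly against agar, with agar against water in other arenas to measure the pull of the blank itself. She can dissolve 1–2% agar in hot water alone and check without flies that 20 µl droplets stay raised for six hours. The droplets should go on warm, with sides randomised and drinking water available elsewhere.

For each pairing, she should test visits within arenas and model contact time separately, reporting ratios with confidence intervals. A clear advantage over agar would support her claim at close range. If agar beats water and her gel does not beat agar, attraction to molasses remains unproven, although it may still encourage feeding.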